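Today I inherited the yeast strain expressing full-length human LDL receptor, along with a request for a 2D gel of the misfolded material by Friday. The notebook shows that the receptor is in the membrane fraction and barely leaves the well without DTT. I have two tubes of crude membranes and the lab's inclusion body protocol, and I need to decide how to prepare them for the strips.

I should put these membranes straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, with at most a detergent-free rinse beforehand. Borrowing the inclusion body Triton X-100 wash would risk leaving my receptor in the final pellet, because it can drive anchored, disulfide-linked aggregates into bigger clumps that this buffer cannot dissolve. I will mix for an hour at room temperature and then clarify. The effect is not established for every receptor, so I will blot matching proportions of extract and residue to see where mine went.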